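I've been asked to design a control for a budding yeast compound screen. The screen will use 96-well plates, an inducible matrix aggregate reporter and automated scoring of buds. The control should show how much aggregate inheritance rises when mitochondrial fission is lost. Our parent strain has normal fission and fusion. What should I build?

I'd be disabling one process and trusting the endpoint to register it. That fails whenever a different process sustains the endpoint. I recall that inhibitors lowering interferon signalling look inactive on blood stem cells in albumin medium, possibly because cytokines make up the shortfall.

Plain dnm1Δ has such a stand-in. Its unchecked fusion creates nets that concentrate aggregates, so my positive control could read as negative, or move backwards, and I'd discard a working assay.

I'll build dnm1Δ fzo1Δ instead, which stays tubular and should send aggregates into more buds. DNM1 goes first, then FZO1, then the reporter. I'll add dnm1Δ mgm1Δ to see how much clustering through the matrix remains, and label both controls as lacking fusion as well as fission.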